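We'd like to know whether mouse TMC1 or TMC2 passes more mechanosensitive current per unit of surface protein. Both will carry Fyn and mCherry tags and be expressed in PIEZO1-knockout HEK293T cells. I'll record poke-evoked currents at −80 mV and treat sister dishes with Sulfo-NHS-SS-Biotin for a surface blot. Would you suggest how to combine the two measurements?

Ordinarily you would divide current by the biotinylated band, but that could make TMC1 look far too active. In these cells it labels weakly despite reaching the surface, while TMC2 labels well.

Establish delivery for each against its retained, Fyn-free counterpart. Quantify confocal overlap with EGFP-CAAX by the Manders coefficient, then blot isolated plasma membranes for a relative gain. Neither gives you a substitute denominator, because overlap doesn't count channels and retained protein also appears in that fraction. Report current per cell capacitance, show delivery separately, and leave out the per-protein ranking.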